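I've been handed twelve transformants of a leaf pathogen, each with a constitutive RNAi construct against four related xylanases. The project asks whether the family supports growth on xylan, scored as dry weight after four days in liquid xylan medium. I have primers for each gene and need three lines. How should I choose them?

I'll be relying on one tool to suppress a whole group, and any member it misses could hide the effect. With such constructs, targets silenced in culture can escape in a host, so lines picked in flasks can mislead in leaves.

That requires a change of conditions between screening and scoring. My phenotype is itself measured in a flask, so an ordinary culture screen in the same medium is sufficient.

I'll grow the candidates, wild type and an empty-vector control in xylan medium in triplicate, measure each transcript during the four days, and take the three independent lines with the best knockdown of all four genes.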